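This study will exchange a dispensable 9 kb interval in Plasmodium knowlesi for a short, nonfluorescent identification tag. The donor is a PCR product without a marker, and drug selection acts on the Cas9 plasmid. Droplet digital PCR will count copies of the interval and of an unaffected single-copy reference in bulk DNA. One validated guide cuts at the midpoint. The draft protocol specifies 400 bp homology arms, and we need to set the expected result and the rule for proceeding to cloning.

The donor will be amended to carry arms of 800 bp or more. A cut 4.5 kb from either arm might seem to demand a guide at each boundary, but the edited share of P. knowlesi survivors drops slowly over such distances. The likely reason is that cut parasites, lacking canonical end joining, generally use the donor or die. This applies whichever instrument counts them. We anticipate around half edited with the longer arms, whereas the draft could give several times fewer.

After recovery, we will estimate the edited fraction as p = 1 − R, where R is the interval-to-reference ratio divided by the same ratio in parental DNA. Both assays will target sequence absent from the donor, so leftover donor cannot contribute.

Our expectation is borrowed from sparse reporter data, and the measured p will override it. If ln(0.05)/ln(1 − p) is twelve or less, we will screen twelve clones for both junctions and loss of the interval. Otherwise, we will expand the screen to the calculated number.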